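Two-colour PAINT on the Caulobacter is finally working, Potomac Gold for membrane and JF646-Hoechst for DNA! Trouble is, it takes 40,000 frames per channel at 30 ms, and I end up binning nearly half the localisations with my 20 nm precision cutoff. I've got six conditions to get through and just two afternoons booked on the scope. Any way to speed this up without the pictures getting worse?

Yes, and I would start by recovering the localisations you are discarding. Your current protocol takes 40 minutes per field, or four hours for one field per condition, so halving it would make the schedule comfortable.

1. Reanalyse an existing dataset before your booking. Link spots that persist across consecutive frames before applying the 20 nm cutoff, since dim partial frames often belong to good events. Then reconstruct the first 10,000, 20,000 and 30,000 frames and compare membrane continuity and Fourier ring correlation with the full movie. One channel may finish much earlier.

2. Find out why the rest fail. Dim spots of normal width call for more light, so try 1.5 to 2 times the power. High background calls for a better HILO angle or less dye. Broad spots are usually out of focus or overlapping, and more power won't rescue them.

3. If your cells are fixed and in PBS, try fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0 after adding the MEA. Both probes are brighter in this buffer in fixed E. coli, so more localisations should pass your cutoff. The gain may differ in Caulobacter, so test it against PBS at identical settings.

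4. Image both colours simultaneously if you have a splitter or second camera. This halves the time outright. Check single-dye samples first, because Potomac Gold can bleed into the far-red channel, and register the channels with multicolour beads. Alternating frames on one camera gives no such saving.

5. Raise the event rate if there is room. If most cells are empty in most frames, try 1.5 to 2 times the dye, titrating each separately and stopping before spots overlap. Shorten exposures to 15 or 20 ms only if extra power maintains the photon count and events get shorter too.

6. Fill the field. A dense monolayer of separated cells across the evenly illuminated area gives you more cells at no cost in time. Prepare all six conditions beforehand in one chambered coverslip with fiducials.

Spend the first half hour comparing 2,000-frame tests by accepted, linked events per cell per second, then fix the buffer and settings for all conditions. If nothing improves, your existing protocol still fits at three conditions per afternoon, with one well-populated field each.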